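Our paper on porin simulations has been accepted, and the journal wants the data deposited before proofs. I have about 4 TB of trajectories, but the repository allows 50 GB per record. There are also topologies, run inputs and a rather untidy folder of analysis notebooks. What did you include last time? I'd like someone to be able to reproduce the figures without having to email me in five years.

I have no previous deposit to go by, but I would make one record that rebuilds every figure and lets someone rerun the simulations. Include these:

1. Save the numbers behind each figure as CSV files with units, since these will outlast any software.
2. Add topologies, force field files, starting and final coordinates, index files, run inputs and exact software versions.
3. Provide reduced trajectories for every replicate, aiming for 40 GB altogether. One frame per nanosecond without bulk water is a reasonable start, but keep ions, pore water and finer sampling wherever permeation analysis needs them.
4. Keep only the notebooks that produce published results, with relative paths, a pinned environment file and HTML exports. They need to run from top to bottom, but needn't be pretty.
5. Write a README mapping each figure to its notebook and data, and add licences, such as CC BY for data and MIT for code.

If that won't fit, use one linked record per system or request a larger quota. Put the full 4 TB in your institution's archive and cite its permanent identifier.

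Reserve the DOI now so that the proofs aren't held up. Before publishing the record, have a colleague rebuild the figures on another machine using only the README. Whatever they ask you is what a stranger would have emailed about.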